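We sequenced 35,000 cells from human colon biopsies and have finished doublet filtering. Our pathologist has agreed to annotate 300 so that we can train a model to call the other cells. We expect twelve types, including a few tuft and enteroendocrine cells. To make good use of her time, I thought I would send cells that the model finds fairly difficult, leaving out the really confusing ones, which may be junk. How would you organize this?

Send her the really confusing ones. Repeatedly picking fairly difficult cells, say around the 75th percentile of uncertainty, tends to perform below plain random selection on filtered data. Picking the most uncertain tends to perform above it. One untested explanation is that the middle course misses both the rare, borderline cells and the breadth of a random sample.

Start her on about 20 cells, going around your twelve types and taking the unused cell with the highest mean marker expression for each. Fit a random forest on about 20 principal components. Score every unlabeled cell by the entropy of its class probabilities, H = −Σ p log₂ p, have her annotate the top ten, and refit. Continue until you reach 300.

Your doublet filter is the main defense against junk, and she can discard any remaining suspicious cell on inspection. Keep a tally by type as well. If tuft cells never appear, search by their markers, since a model can confidently mistake an unseen type for a familiar one.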